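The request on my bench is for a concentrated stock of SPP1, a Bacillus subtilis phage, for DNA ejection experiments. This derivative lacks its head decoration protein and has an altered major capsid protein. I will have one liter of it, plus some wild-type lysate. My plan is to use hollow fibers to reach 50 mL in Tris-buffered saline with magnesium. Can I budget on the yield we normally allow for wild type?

Borrowing that yield would be a gamble. In T4, mutants lacking both the vertex protein gp24 and the surface protein Hoc lose more infectivity than other variants during hollow-fiber concentration into phosphate-buffered saline. That is not a result for SPP1, but my phage also has several head changes, and similar behavior could cost me much of the liter. I will start small.

1. I will divide samples of derivative and wild type into four portions each. One stays untouched, and one is diluted at least 100-fold in the final buffer. One goes through the fibers at the planned pressure, flow and number of pump passes. The last is centrifuged, filtered at 0.22 µm and run on a Sepharose 4B size-exclusion column.
2. I will match time and temperature, saving the liquid that crosses the membrane and a cartridge rinse.
3. I will plate everything in replicate that day, including the inputs.
4. I will calculate recovery = (titer out × volume out)/(titer in × volume in) and compare strains. This is the essential step, because a fivefold rise in titer after twentyfold concentration means three quarters of the phage is gone.

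A decline in untouched lysate calls for quicker or colder handling, and a decline in buffer alone calls for testing another buffer. Phage crossing the membrane means I need an intact or tighter one, while phage in the rinse means adding a flush. If only the fibers cause the remaining loss, I will try slower flow, or take the column if it returns more. If both routes lose phage and buffer does not, I will look for clumping or sticking.

My benchmate asks, "Do people actually know why the T4 mutants suffer?"

The cause has not been pinned down. Hoc might brace the head, the exchange might remove protective ions, or a capsid substitution shared by the most sensitive strains might be responsible. My measurement is useful in any of those cases, so I will commit the liter to the fibers if the small runs repeatedly recover well.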